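When is an untreated control insufficient? A sugar used to switch on a replacement gene in a bacterial metabolic mutant can restore the missing trait unaided, making the gene look responsible. Galactose probably bypasses the metabolic block, while arabinose's action is unexplained.

Likewise, a compound that slightly stabilises a protein against heat, only when one domain is present, seems to have a specific site. Detergent can imitate this, probably through weak hydrophobic binding. Both comparisons mistake a treatment's incidental effects for its intended one.

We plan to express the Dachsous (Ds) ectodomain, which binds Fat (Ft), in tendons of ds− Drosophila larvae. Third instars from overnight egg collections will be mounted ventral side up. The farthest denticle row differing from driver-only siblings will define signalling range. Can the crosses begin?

This reference also withholds the entire treatment, so side effects will count as activity. Overexpression, like the sugar or compound, may act outside the intended route, making one cell's reach look like two. Distant rows can in fact shift without any Ds–Ft signalling, for unknown reasons. Amend the plan first:

1. Add ft− larvae carrying the same driver and construct, matching genetic backgrounds.
2. Add ft− driver-only larvae, because the two mutants have different baselines.
3. Score at least five larvae per genotype blind.
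4. Calculate each row's shift from its own baseline, then subtract the ft− shift from the ds− shift, with a confidence interval across larvae.
5. Report the farthest distance with an excess shift toward the source, provided intervening cells also respond.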